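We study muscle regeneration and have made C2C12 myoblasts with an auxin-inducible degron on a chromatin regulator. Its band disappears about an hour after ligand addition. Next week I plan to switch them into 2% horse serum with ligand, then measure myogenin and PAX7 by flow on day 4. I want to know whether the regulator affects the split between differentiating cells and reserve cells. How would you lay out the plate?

Build the plate around wells that receive ligand in growth medium a day before the serum switch and stay on it throughout. Even after a band vanishes, the chromatin that protein maintained may persist. Adding ligand at the switch could therefore let cells make their early choice normally and leave you with a misleading negative.

Give these wells a vehicle partner on the same schedule. Reserve extras for the day of the switch, to confirm that the target is gone, density is comparable and myogenin has not risen prematurely. That check addresses any worry about disturbing the myoblasts beforehand.

Use one block for first doses on days 0, 1, 2 and 3, all maintained until collection. In another, start everything on day −1 and withdraw ligand on those same days, blotting for recovery. Withdrawal at the switch shows what advance exposure does alone.

Gate myogenin and PAX7 together, and adopt the briefest schedule that matches full treatment. The day's head start is extrapolated from human neural induction, so let your plate determine the muscle timing.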